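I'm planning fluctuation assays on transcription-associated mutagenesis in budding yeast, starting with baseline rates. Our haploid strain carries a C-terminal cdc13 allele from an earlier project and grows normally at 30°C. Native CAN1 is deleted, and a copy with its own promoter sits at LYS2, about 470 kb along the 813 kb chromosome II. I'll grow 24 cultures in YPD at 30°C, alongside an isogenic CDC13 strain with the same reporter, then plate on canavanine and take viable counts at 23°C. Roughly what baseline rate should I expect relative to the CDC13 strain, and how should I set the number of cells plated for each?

My starting point is the usual CAN1 forward mutation rate, roughly 2 × 10⁻⁷ per cell division. Moving the gene could shift that somewhat, but it retains its own promoter and both strains share the insertion, so position should cancel in the comparison.

Could the cdc13 allele raise it? Cdc13 defects cause mutations when telomeres uncap and resection exposes neighbouring sequence as damage-prone single-stranded DNA. That requires both uncapping and a reporter within reach, typically within tens of kilobases of an end. Native CAN1, about 30 kb from a telomere, could qualify. This copy is 470 kb from one end and 343 kb from the other. At a few kilobases per hour, resection would need days to arrive, which is incompatible with normally cycling cells. Terminal deletions cannot provide another route to resistance, since losing that much of chromosome II would kill a haploid.

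I don't know the exact allele, and C-terminal changes can alter telomere length without affecting growth. Those effects would still be concentrated at chromosome ends, while normal growth at 30°C argues against substantial chronic damage or checkpoint arrest. Plating at 23°C should mainly slow colony formation, and taking viable counts at the same temperature keeps the denominator comparable. I have no good reason to scale the plating for a mutator.

At the expected rate, 10⁷ cells per culture gives about two mutation events, which suits maximum-likelihood estimation from 24 cultures. A threefold difference either way would remain measurable. I can reach that number in roughly 100 µl of YPD from about a thousand cells, with little chance of introducing an existing mutant.

I expect a rate close to that of the CDC13 strain, so I'll proceed as usual and treat both identically, plating whole cultures of about 1–2 × 10⁷ cells on canavanine and diluting parallel cultures to 100–200 colonies for viable counts. The risk that this allele pushes the assay out of range is small.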